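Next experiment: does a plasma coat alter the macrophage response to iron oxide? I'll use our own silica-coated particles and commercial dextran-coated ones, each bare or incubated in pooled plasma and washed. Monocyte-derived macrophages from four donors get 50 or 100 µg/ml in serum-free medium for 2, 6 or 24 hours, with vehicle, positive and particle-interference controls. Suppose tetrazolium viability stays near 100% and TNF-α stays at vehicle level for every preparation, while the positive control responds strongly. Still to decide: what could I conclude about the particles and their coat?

Let's follow a macrophage through the experiment. It moves into serum-free medium, meets particles over the next few hours and, if provoked, releases TNF-α that accumulates around it. Our 2, 6 and 24 hour samples cover that response well. Serum withdrawal could blunt it, but the strong positive control shows that the cell can still respond.

Could it also meet endotoxin, particularly on our homemade particles? That would matter if TNF-α rose, because we might blame the particle or its coat. Here there is no rise to explain. Serum-free conditions reduce sensitivity to trace endotoxin, so we cannot call the preparations endotoxin-free, but contamination is an implausible cause of this flat result.

Then we ask what actually reaches the cell. Small dextran-coated particles may settle and enter more slowly than silica-coated ones, and bare particles will gradually collect secreted proteins. Still, they start bare, and 24 hours at these concentrations is a substantial exposure. This limits claims about equal internal doses without undermining the comparison at the doses applied. Our interference controls cover the possibility that particles distort the dye signal or hide TNF-α.

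We can conclude that neither particle type, bare or plasma-coated, detectably reduces metabolic viability or induces TNF-α in these donors' macrophages at 50 or 100 µg/ml over 24 hours. The coat makes no detectable difference to those endpoints. We cannot call it protective, since the bare particles caused no harm to prevent, and effects on uptake or other cytokines would need their own measurements.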